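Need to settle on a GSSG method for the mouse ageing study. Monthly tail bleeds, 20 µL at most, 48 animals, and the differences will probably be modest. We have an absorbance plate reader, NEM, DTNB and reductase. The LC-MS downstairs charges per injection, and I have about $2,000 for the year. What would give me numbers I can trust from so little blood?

I'd use NEM blocking with the DTNB recycling assay. Your 576 samples allow about $3.50 each, so save LC-MS for checking a dozen or so.

Collect 15 µL straight into 135 µL of 2.5 mM NEM in hypotonic buffer with EDTA, because oxidizing just 1% of the GSH can double apparent GSSG. Lyse another 2 µL without NEM for total glutathione. After two minutes, add 15 µL of 20% TCA to the blocked blood, spin and freeze the supernatant at −80 °C.

Before assaying, extract three times with five volumes of 1-octanol, keeping the lower layer, since leftover NEM inhibits the reductase. The customary dichloromethane can halve the rate with this much extract in the well, probably because some dissolves in the sample, whereas octanol barely does. Read duplicate 30 µL aliquots in half-area plates at 412 nm for 10 minutes, with 70 µL of 0.2 M phosphate, pH 7.5, 1 µL of 2 M Tris base, about 0.2 mM each of DTNB and NADPH and 0.5 U/mL reductase. Process 0.05 to 2 µM standards identically.

Expect only a few micromolar in blood, so pilot it first, aiming for 85 to 115% spike recovery and under 15% variation between separate preps. If you miss that, LC-MS at two or three ages is the better buy.

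Bleed at the same time of day without milking the tail, normalize to haemoglobin, and put a frozen pooled control on every plate so that drift doesn't pass for ageing.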